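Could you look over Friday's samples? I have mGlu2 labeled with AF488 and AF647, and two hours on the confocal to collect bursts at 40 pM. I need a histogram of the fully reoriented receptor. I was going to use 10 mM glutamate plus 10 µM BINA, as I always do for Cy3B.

Keep the glutamate, but cut BINA to 1 µM, using a tenfold weaker stock to match the solvent. BINA raises fluorescent background when excited at 488 nm, and no later subtraction will rescue the bursts it hides. With glutamate saturating, 1 µM should give you both distinguishable bursts and full reorientation. This is a working dose based on limited evidence, so begin Friday with protein-free blanks, with and without BINA, and check that they sit well below your burst threshold. Confirm separately that both doses reorient your Cy3B sensor equally.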